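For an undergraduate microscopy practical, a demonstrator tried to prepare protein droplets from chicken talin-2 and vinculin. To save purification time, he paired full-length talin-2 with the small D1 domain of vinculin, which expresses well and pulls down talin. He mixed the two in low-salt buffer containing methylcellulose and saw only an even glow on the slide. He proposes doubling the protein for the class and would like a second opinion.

More D1 is unlikely to help. It attaches to talin, but droplets need a network, and the fragment probably cannot join one talin dimer to another.

He needs full-length vinculin with both head–tail contacts released. In human numbering, that means N773A/E775A together with K944Q/R945Q/K1061Q. He should not stop at the well-known first pair, which leaves one contact holding and the protein too closed to condense autoinhibited talin-2.

After locating these residues in chicken vinculin by alignment, he should premix the new protein with dimeric talin-2 and dilute into 50 mM KCl buffer at pH 7.5 with 0.25% methylcellulose, allowing for salt from the stocks. Equimolar mixtures from 1 to 6 µM, viewed after an hour at room temperature, are a reasonable start. Students can look for fusing spheres, with wild-type vinculin as the blank slide.

These substitutions are known to work in human vinculin under low-salt, crowded conditions. He should therefore rehearse with the chicken version, including a control with the equivalent of A50I, which should abolish droplets by blocking talin binding.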